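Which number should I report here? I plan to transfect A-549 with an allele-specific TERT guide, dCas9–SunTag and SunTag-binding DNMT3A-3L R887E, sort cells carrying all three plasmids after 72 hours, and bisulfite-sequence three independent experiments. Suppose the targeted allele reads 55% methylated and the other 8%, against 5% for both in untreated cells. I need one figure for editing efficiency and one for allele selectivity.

The two figures should describe what the editor added, so the starting methylation comes off first. The targeted allele rises from 5% to 55%, a gain of 50 percentage points, and the other rises from 5% to 8%, a gain of 3. Dividing 55 by 8 gives about sevenfold, but that describes the final state and includes methylation already present.

One concern is that transfection or excess methyltransferase could methylate TERT regardless of the guide, which untreated cells cannot reveal. Here, however, the other allele provides an internal control, since it shares the same nuclei, enzyme exposure and sorting. Guide-independent activity should affect both alleles similarly, which limits it to about 3 of the 50 points. To explain the result, untargeted enzyme would have to strongly favor the very allele chosen, despite equal starting methylation. That is unlikely, particularly with R887E, a variant intended to reduce untargeted activity. A scrambled guide would help show whether the 3 points come from free enzyme or guide binding to the wrong allele, but is unlikely to change the main reading.

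The small denominator matters more for presentation. If the other allele's gain were 2 or 4 points, the selectivity ratio would be 25 or 12.5. The preference remains strong either way, but the ratio deserves only approximate reporting. If that gain cannot be distinguished from zero, a lower bound is more appropriate.

Editing efficiency should be reported as a gain of 50 percentage points on the targeted allele, and selectivity as roughly 17-fold, defined as the ratio of gains over untreated cells (50/3). The underlying 55%, 8% and 5% should appear alongside, averaged over the same CpGs, with a statement that the figures apply to sorted cells carrying all three plasmids at 72 hours.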